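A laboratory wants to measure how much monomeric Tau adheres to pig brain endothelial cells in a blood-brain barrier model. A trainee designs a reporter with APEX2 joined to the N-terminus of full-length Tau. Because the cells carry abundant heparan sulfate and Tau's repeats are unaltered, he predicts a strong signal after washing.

**Is his prediction justified?**

No. N-terminal APEX2 can erase Tau's cell binding despite intact repeats, apparently by covering a membrane-binding region.

**What should he build?**

He should favor a C-terminal fusion but prepare both orientations and free enzyme, since endothelial cells may behave differently.

**How should he choose between them?**

He should apply matched molar doses around 200 nM to chilled cells, wash, immunoblot, and subtract the free enzyme signal. The usable fusion gives a difference that increases with dose. If only one stays flat, he should suspect its tag.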